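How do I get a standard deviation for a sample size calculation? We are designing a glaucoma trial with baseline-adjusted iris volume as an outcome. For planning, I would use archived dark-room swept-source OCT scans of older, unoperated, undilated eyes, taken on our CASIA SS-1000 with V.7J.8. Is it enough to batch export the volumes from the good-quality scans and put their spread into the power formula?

Correct the outlines first. Even on good scans, that software drops the iris root and much of the pupil margin, perhaps for lack of contrast. Volumes average 7-10% below expert tracing, and the loss varies widely by eye, so it can distort your standard deviation. Adding a constant leaves that spread untouched.

On every slice, extend the iris to the ciliary body junction and pupil margin, move the recess to the angle apex, fix stray iris and lens surfaces, and recompute. Power the trial on the corrected values, and require the same editing in its protocol.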